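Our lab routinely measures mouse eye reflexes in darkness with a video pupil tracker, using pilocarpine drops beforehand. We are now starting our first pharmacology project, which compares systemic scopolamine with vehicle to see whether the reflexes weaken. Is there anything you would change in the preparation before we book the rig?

Yes, add brimonidine 0.2%/timolol 0.5% drops to your pilocarpine. Scopolamine blocks the receptors that pilocarpine stimulates, so the pupil is likely to remain too wide to track, and any other muscarinic agonist meets the same obstacle. Brimonidine helps by suppressing the adrenergic signal that pulls the pupil open. Give both preparations in every session, including vehicle and baseline recordings, so that they cannot masquerade as a scopolamine effect. This advice comes from reported experience, so pilot it under scopolamine in darkness, choose the smallest effective dose, and watch for sedation.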